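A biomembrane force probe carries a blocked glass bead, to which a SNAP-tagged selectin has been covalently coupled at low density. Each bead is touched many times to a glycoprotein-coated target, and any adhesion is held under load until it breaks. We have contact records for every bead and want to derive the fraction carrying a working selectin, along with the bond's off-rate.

Require at least two loaded adhesions before counting a bead or its lifetimes. To see why, let a fraction f carry anchored selectin, which rebinds, and a fraction a bind once, probably through adsorbed selectin that load removes. Counting every binder gives f + a. Either connection can break, so k(observed) = k(bond) + k(anchor), and weak anchors shorten lifetimes. Requiring repeats recovers f, given enough contacts and a molecule that survives pulling. Since a is not established, measure it by incubating beads lacking the SNAP ligand with the full fusion. They should almost never bind twice.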